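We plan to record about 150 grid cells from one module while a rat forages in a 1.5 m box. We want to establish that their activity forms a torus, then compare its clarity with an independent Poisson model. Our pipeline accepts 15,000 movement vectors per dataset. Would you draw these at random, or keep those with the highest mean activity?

Either option imposes one choice on two things produced in different ways. When candidates have different requirements, uniform treatment rewards whichever happens to be well served. Lung cell biologists meet this when they give stem-cell-derived cells the same supporting fibroblasts as primary cells: the derived cells lose their identity markers and are underrated.

For establishing your recorded torus, the second option is better. Random sampling largely erases it, so you could wrongly report it absent. But plain Poisson cells show their torus in random samples and lose clarity in the most active ones, so the second option alone would shortchange your model. High activity probably picks out dependable oscillation peaks in real cells and mere excess spikes in simulated ones.

Since neither rule is neutral, make the full crossing your main comparison. Take 15,000 vectors by each rule from each dataset and process them identically. Include an oscillating control, multiplying all simulated rates by one rectified sum of cosines scaled to average one, with frequencies from your spectra. It should respond as the recording does. Repeat over about 20 simulations and draws, and report any reversal as a result.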